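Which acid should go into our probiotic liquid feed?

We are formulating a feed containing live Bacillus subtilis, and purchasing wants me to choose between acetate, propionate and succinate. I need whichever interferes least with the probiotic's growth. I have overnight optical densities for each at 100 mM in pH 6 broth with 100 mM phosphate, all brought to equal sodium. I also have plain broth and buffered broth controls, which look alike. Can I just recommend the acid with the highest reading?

Repeat the comparison without added phosphate and at several phosphate concentrations before you order anything. Your ranking may belong to the test broth. Buffer can sharply increase an acid's inhibition, and can even make a helpful acid look harmful, while the buffer-only control looks perfectly healthy. You could therefore reject the best ingredient.

Set out four treatments, the three acids and no acid, at each of 0, 10, 50 and 100 mM phosphate. Inoculate from three separately grown cultures and leave blanks uninoculated. Bring every complete medium to pH 6, then measure pH after sterilizing and equilibrating it and again at harvest.

Stop equalizing sodium. Extra salt may add to the inhibition, and it does not equalize ionic strength, one possible cause of the interaction. Calculate that as I = ½Σcz², with c the molar concentration and z the charge of every ion, including counterions and titrant. Use base/acid = 10^(pH − pKa) for each dissociation. At your dose, succinate contributes roughly 0.25 M, against 0.10 M for the other two. Match those values in separate sodium chloride controls. To follow up a buffer effect, pair the acid with salt in place of phosphate at the same ionic strength.

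Express each blank-corrected reading as a fraction of the acid-free reading with the same phosphate. See whether the fractions change with phosphate, and test this with a regression of turbidity on acid, buffer and their interaction. Ionic strength overlaps heavily with those predictors, so give it its own regression.

Rank the acids at the lowest buffer level that limits drift to around 0.2–0.3 pH units, provided adjacent levels agree. Reduce sugar or read sooner if drift is excessive. If effects vary by level, present each with its final pH, which might explain the variation, and settle the choice in actual feed. There is too little evidence to name a universally safe phosphate concentration.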